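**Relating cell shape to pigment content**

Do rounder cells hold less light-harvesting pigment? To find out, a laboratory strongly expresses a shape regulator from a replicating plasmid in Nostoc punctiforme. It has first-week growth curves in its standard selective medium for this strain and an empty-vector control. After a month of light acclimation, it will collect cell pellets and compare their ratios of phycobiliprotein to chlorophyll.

A quick comparison could blame shape for pigment that actually leaked from lysing cells. Such strains may sustain only a tenth of the control's antibiotic dose, probably because selection raises plasmid dosage. First-week growth can overestimate their limit roughly fourfold.

Before measuring pigments, halve the standard dose five times, reaching low single digits in µg/ml or below. Passage every culture repeatedly, discarding doses that yield blue or pink supernatants. Compare both strains at one dose that maintains growth and the plasmid. Thresholds are poorly known across species, so determine yours directly.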